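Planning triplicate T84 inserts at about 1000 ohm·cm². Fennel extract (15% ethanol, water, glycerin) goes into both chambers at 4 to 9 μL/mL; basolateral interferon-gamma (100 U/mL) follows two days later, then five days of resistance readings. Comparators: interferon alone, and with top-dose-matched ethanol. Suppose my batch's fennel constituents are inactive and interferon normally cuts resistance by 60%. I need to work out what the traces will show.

Let's start with what a solvent-matched resistance assay assumes. It is usually run with a defined compound in a single solvent, and it relies on the additions leaving cell viability, osmotic balance and medium conductivity essentially unchanged. Here we have a mixture, so with the fennel constituents inactive, we still need to account for ethanol and glycerin.

We can take ethanol first. A 15% stock at 4 to 9 μL/mL gives 0.06 to 0.135%, or roughly 10 to 23 mM. Could a week of that kill cells or loosen junctions? Substantial damage to these monolayers generally takes concentrations around a percent or more, so we are well below that, and evaporation will lower exposure between feeds. Our matched ethanol arm would also reveal an effect, including during the two days before interferon.

Now we come to glycerin, which that arm doesn't match. We aren't given its concentration, but if we assume roughly 20 to 50% of the stock, the top dose delivers about 25 to 60 mM. That adds some osmolarity, but we put it in both chambers, so there is no imposed gradient across the epithelium, and glycerol enters cells, making any shrinkage transient. It is uncharged and barely changes conductivity at this level, while its protein-stabilizing effects generally need many hundreds of millimolar. We might get a small wobble after dosing, but hardly enough to offset a 60% fall. If we did see protection, a glycerin-matched vehicle would be the first check.

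So we should draw all the traces near 1000 ohm·cm² for the two pretreatment days, then falling together over the days after interferon to about 400 ohm·cm², or 40% of baseline. Interferon alone, interferon with ethanol and every fennel dose should overlap within normal insert variation, with no dose-dependent protection.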